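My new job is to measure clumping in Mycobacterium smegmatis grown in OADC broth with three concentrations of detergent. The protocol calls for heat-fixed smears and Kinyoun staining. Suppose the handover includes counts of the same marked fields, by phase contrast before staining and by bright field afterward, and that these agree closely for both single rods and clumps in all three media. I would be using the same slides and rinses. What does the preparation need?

My first concern is whether the stained slide represents what I put on it. Mycobacterial broth smears often hold badly after heating alone, even with albumin in the medium, and the result is an undercount or a falsely empty slide. In a clumping experiment, losing single rods and clumps at different rates would also distort the answer. Where retention is poor, I would follow the heat with UV-C, starting around 10 minutes at 3.5 mW/cm². That makes the albumin into a film that stays through the rinses, and my best guess is that the cells stay by being caught in it.

The marked fields answer this concern, though. They follow the same objects through the staining procedure, and the numbers agree. That holds for single cells as well as clumps, and at every detergent concentration I need to compare. Since my slides and rinses will be the same, I have no loss to prevent. Irradiating would add a step and could darken the background or weaken the stain.

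I will heat-fix and stain as written, then score the clumps.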